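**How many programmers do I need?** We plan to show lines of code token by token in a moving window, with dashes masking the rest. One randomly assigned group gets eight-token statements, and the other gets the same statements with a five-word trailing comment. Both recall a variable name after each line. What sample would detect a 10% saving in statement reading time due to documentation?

**Best answer.** Unequal programming experience is the usual objection, but random assignment covers that. What concerns me is that you time an identical part inside wholes of different sizes. People who can see how much is coming may set their pace for all of it from the start.

Your commented lines show more dashes. If that hurries readers, you would credit documentation with the saving, and a larger sample would only make you surer of the mistake.

With ordinary sentences, adding words can cut moving-window times on the unchanged ones by about a quarter, even with recall tested on every trial. The preview explanation is untested, and for code the effect itself is only a suspicion, but it could exceed the one you want.

Before fixing the sample, pilot three randomised groups: no comment, an informative comment, and an uninformative one of equal length. Bare versus uninformative checks whether extra material alone changes pace. Power the main study for informative versus uninformative.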